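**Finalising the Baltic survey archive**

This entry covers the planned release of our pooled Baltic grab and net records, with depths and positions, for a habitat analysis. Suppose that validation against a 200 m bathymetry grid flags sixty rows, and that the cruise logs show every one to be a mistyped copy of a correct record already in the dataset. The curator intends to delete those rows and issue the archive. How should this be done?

Pooled records combine depths and positions from many sources, while a grid assigns one depth to each patch of uneven seabed. Valid samples can therefore appear to lie underground. In northern European seas, about half of pooled records with a depth fail the pixel check, though very few fail a coarse contour check. Results differ between labs, so with unexplained failures we measure the loss on our own sample, flag instead of deleting, and report the checks separately.

Here the logs explain every failure, and ordinary deletion is right.

1. Note the identifier of the correct record beside each mistyped copy. This lets later users trace the observation.
2. Delete the sixty copies. Each real observation remains in its correct row, so none is lost.
3. Record the removal as duplicate entry errors, citing the cruise logs. The logs establish what was wrong, which a grid mismatch alone could not.
4. Issue the archive and proceed with the habitat analysis, since no unexplained failures remain to be held back.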